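In human serum, *Staphylococcus aureus* stops dividing but keeps adding teichoic acid to its wall. Targocil, an inhibitor of that polymer's export, can fail to prevent this at doses well beyond those that halt broth cultures. The cause is unknown.

Wheat shows the pattern from the other side. Plants given extended chilling and then housed indoors can lose to common bunt, a fungus that they resist in open ground, probably because of the cold. Both artificial settings understate hardiness.

**Exercise**

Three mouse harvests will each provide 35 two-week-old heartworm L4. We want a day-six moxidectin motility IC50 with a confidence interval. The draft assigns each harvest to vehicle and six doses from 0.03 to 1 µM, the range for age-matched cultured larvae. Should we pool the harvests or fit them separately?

**Solution**

Either analysis relies on a range inherited from artificially maintained organisms, which are often overly susceptible. Culture here stands where broth and greenhouse stood. Mouse-reared larvae will mostly keep moving, so any fitted IC50 would be an extrapolation, however many harvests contribute.

Their IC50 is roughly 50–65 µM, versus 0.3 µM for cultured L4, whose stunting probably makes them frail. Change the doses to 0.3, 3, 10, 30, 60 and 100 µM, after confirming solubility. Then fit each harvest whose responses straddle 50%, reporting any that fall short as above the top dose. If all three yield estimates, calculate the interval from their log IC50s.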